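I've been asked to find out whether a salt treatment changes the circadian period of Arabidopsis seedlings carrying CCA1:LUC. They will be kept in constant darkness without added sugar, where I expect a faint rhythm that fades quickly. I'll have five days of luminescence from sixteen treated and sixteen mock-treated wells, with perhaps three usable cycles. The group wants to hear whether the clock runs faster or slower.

My instinct is to fit a cosine and quote its p-value. But with three weak cycles, one estimator can say shorter while another says longer. That happens in MCF7 Bmal1:luc cells given 50 μM nobiletin, and in seedlings I should check for it.

I'll start by removing an exponential trend from each raw trace, running an FFT-based rhythmicity test at p < 0.05, and noting the fraction that passes in each group.

Then I'll go back to the raw counts, subtract a 24-hour moving average and smooth over 3 hours. Hours 24 to 96 will give me five periods per well: a damped cosine fit, plus the mean spacing of peaks, troughs, rising mean-crossings and falling mean-crossings. Each salt-minus-mock difference gets 10,000 label permutations and a Bonferroni correction. I'll show all five, since an average would hide disagreement.

If significant differences have opposite signs, I'll rerun with only the rhythmic wells and look at signs and sizes, as losing wells can remove significance by itself. If the directions then agree, I'll present both analyses and call any effect tentative. If they still clash, I'll ask for another reporter, or more cycles if the rhythm survives. Neither outcome gives me the cause, since the filter could discard changing waveforms and retain noise.

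Is this sure to get me the right answer? No. It can expose a contradiction, but it hasn't been shown to measure period more accurately than the cosine alone. Catching a contradiction is reason enough to do it.

I'll say faster or slower if both groups are reliably rhythmic and several estimators significantly agree, with none significantly against. One significant estimator is tentative, and none means no detected change. If opposition persists or either group lacks a reliable rhythm, I'll report the effect as unresolved and give no direction.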